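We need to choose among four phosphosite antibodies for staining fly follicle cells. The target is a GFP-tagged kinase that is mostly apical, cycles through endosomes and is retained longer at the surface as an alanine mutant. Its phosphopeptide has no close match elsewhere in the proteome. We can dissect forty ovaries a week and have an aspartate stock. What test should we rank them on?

Cross-reaction with relatives is the familiar fear, but your unique peptide makes it unlikely.

The harder problem is ranking selective probes without knowing where their target is. If modification coincides with leaving a location, the probe that best reproduces total protein there may be the least selective.

Your retained alanine mutant raises that possibility. Ranking on apical brightness could reward an antibody that ignores the phosphate.

A good antibody may leave apical wild type unstained, probably because the phosphorylated fraction is short-lived and internal. In flies that needs checking. Find a recycling block that visibly collects GFP inside, and stain wild type and alanine tissue with and without it. Favour antibodies that gain tag-associated signal only in wild type.

Also blot wild-type, phosphatase-treated, alanine and aspartate proteins with all four. Don't penalise an otherwise specific antibody for binding the mimic. Phosphatases cannot abolish that epitope, so it may stain apically when wild type doesn't, and you should try it as your detection control.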